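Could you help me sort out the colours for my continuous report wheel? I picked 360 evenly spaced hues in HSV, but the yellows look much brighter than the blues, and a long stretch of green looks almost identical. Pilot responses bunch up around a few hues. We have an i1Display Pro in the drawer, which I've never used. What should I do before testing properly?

Replace HSV with a circle in CIELAB, which holds lightness constant and spaces hues much more evenly. Start at L* = 70, centred on a* = b* = 0, with a radius of about 35, and shrink it if any colour falls outside your monitor's gamut.

Use the i1Display Pro too. Warm the monitor up for 30 minutes, disable night mode and automatic brightness, and fix the settings. Measure the primaries and gamma curves with DisplayCAL or ArgyllCMS, then use those to convert to RGB, applying gamma correction only once. Measure a dozen wheel colours as your experiment displays them.

Use a grey background, rotate the wheel randomly each trial, and pilot again. Some bunching around category colours is normal, even when people match a visible sample.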